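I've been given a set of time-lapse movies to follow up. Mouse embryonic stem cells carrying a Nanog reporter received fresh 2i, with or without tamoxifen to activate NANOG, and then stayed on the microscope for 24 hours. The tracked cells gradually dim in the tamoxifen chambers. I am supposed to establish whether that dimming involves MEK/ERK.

I should repeat the imaging in serum/LIF with 1 µM PD0325901 alone, after two passages of adaptation. That should keep ERK suppressed, whereas the CHIR99021 in 2i lets phosphorylated ERK return from about hour 8, leaving two thirds of each movie in doubt. I'll compare 1 − (induced/uninduced) across PD, 2i, and inhibitor-free chambers, using background-subtracted median intensities and confirming induction. Dimming that disappears with PD alone would point to dependence. Since laboratories disagree about the rebound, I'll blot sister dishes for phosphorylated and total ERK throughout the recording period.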